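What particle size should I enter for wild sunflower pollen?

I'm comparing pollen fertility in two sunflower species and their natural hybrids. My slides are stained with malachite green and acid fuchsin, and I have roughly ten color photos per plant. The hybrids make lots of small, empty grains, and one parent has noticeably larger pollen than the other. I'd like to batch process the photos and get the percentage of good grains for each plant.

You need two sizes. Split the photos into channels, and use red to count everything and green to count grains containing cytoplasm. Measure some hand-identified grains from both parents and the hybrids. Put red's lower bound under the smallest empties, and put green's just under the smallest good grain you find in any group. Add up each plant's photos and take 100 × green / red.

It is natural to use the lower bound for both, but in some grape genotypes, good grains sprout small fuchsin-stained blobs, apparently expelled cytoplasm. They get counted in green without increasing the total. If your hybrids do likewise, they will look too fertile however many photos you take. Raising only the green bound excludes small blobs while leaving the empties in your denominator. Avoid judging viability by size alone, especially as your parents already differ in size.

I don't know of a validation in sunflower. Check that green outlines mark whole grains also found in red, and compare with manual scores within each group. Score by eye if blobs and good grains overlap in area.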